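If blocking a pathway changes almost nothing, was it doing nothing? In co-cultures of mouse immune cells, some adjuvants halt T cell division through two mediators, nitric oxide and prostaglandin E2. Shut off the first and division stays low, but shut off both and it recovers. Any assay that records only the final effect can overlook one cause while another remains.

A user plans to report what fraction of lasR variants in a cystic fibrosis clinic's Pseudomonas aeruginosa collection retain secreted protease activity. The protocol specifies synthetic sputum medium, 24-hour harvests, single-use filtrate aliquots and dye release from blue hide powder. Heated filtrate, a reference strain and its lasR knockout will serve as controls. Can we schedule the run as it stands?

The protocol asks about one source of an activity while measuring all sources together, so what remains can be credited to what has gone. Losing LasR resembles shutting off nitric oxide, and continued hide digestion resembles continued suppression. Proteases under separate control may be responsible, but this hasn't been shown. The fraction reported as intact risks being too high.

Because no second enzyme has been identified for you to inhibit, the fix here is to change substrates before scheduling. Hide powder can pass with a reference knockout and still miss protease loss in clinical mutants. Request both casein clearing on skim milk agar and elastin degradation with Elastin-Congo Red. Send filtrates adjusted to one harvest OD600 equivalent, extra wild-type filtrate for dilution curves, and any clinical parent and mutant pairs you hold. Count a variant as intact only if it retains both activities, and never let a normal hide value overturn two low results.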